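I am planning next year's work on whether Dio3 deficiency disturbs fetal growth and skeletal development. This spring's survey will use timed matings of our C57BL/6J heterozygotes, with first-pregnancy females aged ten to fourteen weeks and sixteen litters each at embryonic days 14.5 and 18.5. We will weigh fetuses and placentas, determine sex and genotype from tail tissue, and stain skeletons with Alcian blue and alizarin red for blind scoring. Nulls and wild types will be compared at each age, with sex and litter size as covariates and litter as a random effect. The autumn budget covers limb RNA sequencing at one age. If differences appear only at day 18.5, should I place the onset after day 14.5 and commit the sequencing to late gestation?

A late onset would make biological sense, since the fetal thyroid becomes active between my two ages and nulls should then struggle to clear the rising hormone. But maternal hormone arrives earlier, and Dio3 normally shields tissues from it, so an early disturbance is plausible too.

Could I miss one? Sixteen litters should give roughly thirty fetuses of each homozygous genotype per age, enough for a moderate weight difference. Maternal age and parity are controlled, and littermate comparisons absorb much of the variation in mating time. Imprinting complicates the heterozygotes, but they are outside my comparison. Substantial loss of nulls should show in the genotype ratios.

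There is another way to find no difference, which is for both groups to be affected. What exposure to the mutation do my wild types still have? They develop in a heterozygous uterus beside deficient fetuses and placentas, all places where Dio3 normally controls thyroid hormone. A resulting shift in growth or skeletal timing across the litter would vanish from my comparison. This is only a possibility, but my design contains no normal pregnancy against which to test it.

I will not infer late onset from littermates alone. This spring I will also mate wild-type males and first-pregnancy wild-type females of the same age and colony, collecting concurrently on both days. The two kinds of wild-type fetus will stay separate, with cross added to the model and enough dams to estimate its effect. A difference between crosses at day 14.5 would favour sequencing that age with both baselines. Close early agreement across all groups, with narrow intervals, would support spending the budget on day 18.5.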